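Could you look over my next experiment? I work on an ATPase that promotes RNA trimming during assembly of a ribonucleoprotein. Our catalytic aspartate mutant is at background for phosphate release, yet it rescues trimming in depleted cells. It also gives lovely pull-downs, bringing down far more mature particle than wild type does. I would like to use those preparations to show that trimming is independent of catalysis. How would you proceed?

The extra mature particle in your pull-downs suggests that the mutant gets through trimming and then cannot leave. It may have split one ATP and kept the products, which would also explain the missing free phosphate. Your rescue therefore argues only against a need for repeated turnover.

Start by collecting particles stalled before trimming, for instance by depleting a late-joining component that you can add back. Your present preparations have largely reacted already.

Load the mutant onto the stalled particles, supply less alpha-labelled ATP than enzyme and let the reaction proceed. Denature everything before separating ADP from ATP, since the ADP you care about may be locked inside. Signal above a particles-only control would indicate that the mutant still cleaves.

To learn whether trimming needs that cleavage, treat wild-type and mutant particles for an hour with buffer or 1 mM ATP or AMP-PNP, and compare mature/(mature + precursor). Stimulation by the analogue suggests binding is enough, but a negative result may reflect poor mimicry.

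Finally, quantify retained ATPase per core protein to test the release defect.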